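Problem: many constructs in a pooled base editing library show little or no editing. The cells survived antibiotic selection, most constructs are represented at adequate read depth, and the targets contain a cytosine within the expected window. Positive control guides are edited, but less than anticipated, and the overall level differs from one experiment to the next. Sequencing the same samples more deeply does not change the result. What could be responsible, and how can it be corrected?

The likeliest cause is low or silenced editor expression, since even the positive controls are weak and variable. Surviving selection doesn't guarantee active editor.

Test a validated guide or editing reporter in your current cells and an early-passage stock, and stain for Cas9. Rescue by fresh editor mRNA would confirm the diagnosis. Then sort or rederive an active population, bank it, and maintain selection with a marker directly linked to the editor.

Harvests may also be too early, too late or inconsistent. With a constitutive cytosine editor, measured editing can fall from about three weeks, possibly because unedited cells take over. Compare days 7, 10, 14, 17, 21 and 27, and harvest where editing plateaus and replicates agree, probably days 10 to 17.

If particular constructs still fail, check for guide and target recombination and discard mismatched reads. Also check sequence context, because APOBEC1 edits cytosines after guanine poorly, and evoCDA1 or evoFERNY handles these better.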